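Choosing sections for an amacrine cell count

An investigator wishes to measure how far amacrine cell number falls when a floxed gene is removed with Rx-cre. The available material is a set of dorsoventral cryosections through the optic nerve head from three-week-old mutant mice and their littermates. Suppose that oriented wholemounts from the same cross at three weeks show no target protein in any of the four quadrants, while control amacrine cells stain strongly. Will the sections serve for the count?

They will. The plane of section matters when a driver deletes more thoroughly in one region than in another. Rx-cre does so with floxed Nfia, at least in one colony: much of nasal retina loses the protein completely, while scattered cells elsewhere keep it, including the AII amacrine cells that remain. A dorsoventral cut through the nerve head then misses the best-deleted tissue. This is why users of the driver should keep track of orientation and stain for the target protein.

In the present example, the wholemounts supply exactly that information. They match the sections in cross and age, the controls show that the protein is normally detectable, and every mutant quadrant lacks it. There is no better-deleted region for the sections to miss, and so no reason to cut new eyes nasotemporally.

Select sections at the level of the optic nerve head and place counting windows at equal distances from it in both genotypes. Count marked cells per unit length, average within each animal, and compare mutants with littermates in the ordinary way.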